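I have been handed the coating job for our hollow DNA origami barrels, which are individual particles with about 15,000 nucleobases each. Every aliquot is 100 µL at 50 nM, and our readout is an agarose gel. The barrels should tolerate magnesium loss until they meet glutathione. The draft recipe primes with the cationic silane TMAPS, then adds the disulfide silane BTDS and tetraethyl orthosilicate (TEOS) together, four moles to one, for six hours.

My first instinct is that mostly cleavable ingredients should give a cleavable shell. But BTDS is bulky and slow, so even this much TEOS could lay down a permanent network first. I will drop TEOS entirely. That means six hours won't do, because BTDS alone needs more material and more time.

Moles of silane equal concentration × volume × nucleobases per origami × molar excess. My 5 pmol of barrels contain 75 nmol of nucleobases. I therefore need 450 nmol of TMAPS for a sixfold excess, then about 9.4 µmol of undiluted BTDS for a 125-fold excess, followed by four days of rotation.

I will incubate portions with and without fresh 10 mM glutathione for three hours, wash, and challenge with magnesium-free Tris-acetate-EDTA for at least three hours, including bare and TEOS-coated barrels. Only the bare and reduced BTDS lanes should show breakdown. If unreduced BTDS barrels fail, I will raise dose and time.

The warning about blends rests on limited crystal work, and labs disagree, so the draft recipe gets its own lanes too.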